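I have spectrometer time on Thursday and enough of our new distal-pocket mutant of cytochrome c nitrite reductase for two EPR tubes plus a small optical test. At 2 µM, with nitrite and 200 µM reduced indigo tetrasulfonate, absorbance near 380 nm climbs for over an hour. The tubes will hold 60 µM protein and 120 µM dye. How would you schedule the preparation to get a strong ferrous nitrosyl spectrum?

Plan on an NO donor and ninety minutes of incubation. You are dropping from a hundred equivalents of dye to two, so NO that escapes the heme will soon stop being replaced. Without free NO to drive rebinding, expect half the possible signal or less.

1. Dissolve DEANO (diethylamine NONOate) at 20 mM in oxygen-free dilute NaOH, at pH 11 or higher.
2. On Wednesday, run the steps below at one-sixth concentration in a capped 1 mm cuvette. The timing rests on few variants, so let your heme plateau set the final wait. Dye color also reflects turnover and will mislead you.
3. On Thursday, incubate your protein and dye with 2 mM nitrite in anaerobic 50 mM HEPES, pH 7, for 30 minutes. Freeze half as a reference.
4. Add 25 µL of DEANO per 250 µL remaining, cap for 60 minutes, and freeze anaerobically.
5. Integrate both spectra twice against Cu-EDTA near 100 K at nonsaturating power, correcting for dilution.

Look for a similar shape with intensity approaching one spin per enzyme.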